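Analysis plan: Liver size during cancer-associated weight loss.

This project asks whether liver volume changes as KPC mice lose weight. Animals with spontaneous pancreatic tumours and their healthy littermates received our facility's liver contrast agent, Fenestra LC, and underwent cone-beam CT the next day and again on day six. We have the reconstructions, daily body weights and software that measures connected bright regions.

We will exclude the pancreatic mass by hand before measuring liver. Despite their dense stroma, KPC tumours slowly take up Fenestra LC, reaching liver brightness in places by 24 hours and retaining contrast at day six, especially peripherally. Automatic region growing could thus count tumour as liver in the cancer group alone.

We will trace the entire mass by shape and position, mask it and the spleen, and multiply the remaining liver voxel count by voxel volume. Because this uptake is only thinly documented, we will also scan excised tumours alongside liver, spleen and kidney.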